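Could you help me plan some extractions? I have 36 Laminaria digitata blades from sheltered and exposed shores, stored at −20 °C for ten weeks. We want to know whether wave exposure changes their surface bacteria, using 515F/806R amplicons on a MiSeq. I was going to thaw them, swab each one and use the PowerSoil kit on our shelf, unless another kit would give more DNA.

I would wash the blades instead. Swabs damage kelp cells, and your primers will amplify the released chloroplast DNA. Washing can reduce this even after freezing.

Cut 1.5–5 g per blade, avoiding the growth zone, and cover it with sterile PBS containing 1% BFR Peroxyvir, a detergent–enzyme biofilm remover. Shake for two hours at 25 °C and 180 rpm. Spin out debris at 300 × g for 15 minutes, then pellet the bacteria from the supernatant at 10,000 × g for 10 minutes at 4 °C.

Try the bead-free QIAamp Fast DNA Stool kit on that pellet, since PowerSoil can carry over more chloroplast DNA. Don't choose by yield. With alginate-rich kelp, removing PCR inhibitors matters more, and a barely measurable extract may sequence well.

Few species have been tested, so first compare this with your original plan on triplicate pieces. Amplify undiluted, tenfold and hundredfold dilutions, and purify further if only dilutions work. Sequence reagent blanks too, and choose by bacterial read count, chloroplast fraction and the share of taxa found in all replicates.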